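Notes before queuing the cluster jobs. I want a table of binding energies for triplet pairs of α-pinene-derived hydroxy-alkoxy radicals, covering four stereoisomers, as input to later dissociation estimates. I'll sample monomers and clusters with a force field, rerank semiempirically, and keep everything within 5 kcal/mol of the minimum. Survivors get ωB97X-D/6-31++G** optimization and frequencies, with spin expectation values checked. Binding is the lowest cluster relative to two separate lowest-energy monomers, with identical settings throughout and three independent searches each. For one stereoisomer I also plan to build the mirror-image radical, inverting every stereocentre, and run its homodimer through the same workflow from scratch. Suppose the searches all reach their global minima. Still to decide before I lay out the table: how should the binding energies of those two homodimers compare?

Let's start with what reflection does to a cluster. It preserves every interatomic distance, and the electronic Hamiltonian we are using has no preference for handedness. Every geometry of one homodimer therefore has a mirror partner in the other with the same triplet energy and vibrational frequencies. The same holds for the monomers. Even basis set superposition error is identical for the two, so it cancels in their comparison.

We should ask whether we really have mirror images. If we inverted only the carbons carrying the hydroxyl and alkoxy oxygens, we would get a diastereomer, which could bind differently. Here we are inverting every stereocentre, which includes both bridgeheads, and pairing each radical with a copy of itself. That gives us a true enantiomeric pair of dimers. Reflecting the starting coordinates is the easiest way to build it.

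Then we have the fact that the jobs run independently. Different searches could ordinarily end in different minima, but we have assumed that they all reach the global one. What remains is numerical noise from grid orientation and convergence thresholds, roughly hundredths of a kcal/mol up to about a tenth with sound settings. Soft intermolecular modes could make free energies a little noisier, but that would not be a physical difference.

So the two homodimers should have the same binding energy within numerical precision, with mirror-image structures and matching spin expectation values. We can give them one entry in the table and list the mirror run as a check on the workflow. If the real runs differ by more than a few tenths of a kcal/mol, we should reflect the lower structure and recompute it to look for a missed minimum or a different SCF solution. The other stereoisomers that are diastereomers of this one still need their own entries.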